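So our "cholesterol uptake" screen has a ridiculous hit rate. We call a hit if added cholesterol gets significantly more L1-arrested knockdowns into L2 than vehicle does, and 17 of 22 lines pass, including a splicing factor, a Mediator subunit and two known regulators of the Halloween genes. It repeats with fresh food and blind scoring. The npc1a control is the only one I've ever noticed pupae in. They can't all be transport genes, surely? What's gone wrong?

Probably nothing has gone wrong at the bench, and no, they are unlikely all to be transport genes. The trouble is the L2 endpoint. RNAi leaves residual activity, so extra substrate can push most larvae through one molt even when the whole ecdysone pathway is weak. Beating vehicle at L2 therefore doesn't locate the defect, however significant the result. The Halloween regulators are effectively your specificity controls, and they show that the criterion doesn't discriminate.

Two other things could add to this. Your base food may be low in available sterol, or the vehicle may be harming weak larvae, so compare untreated food, vehicle and cholesterol. A significance cutoff also treats a slight improvement like a full rescue.

The npc1a pupae are your best clue, because bypassing a supply defect should restore essentially normal development. You haven't scored that systematically yet, so I'd do the following:

- Retest the 17 lines for the fraction reaching L3, pupariation and adulthood, noting any small, stalled L2 larvae. Use three independent batches of about 30 larvae, refresh the food every day or two, and follow them for two weeks so you catch slow developers.
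- Include npc1a, a Halloween regulator and an enzyme knockdown such as dib. There is no standard cutoff, so set the hit threshold from these before unblinding.
- Compare cholesterol with 7-dehydrocholesterol, ecdysone and 20-hydroxyecdysone, plus 5β-ketodiol if obtainable. Judge each precursor against ecdysone by the L3 fraction just before controls pupariate. Complete rescue by cholesterol favors a supply problem. A sharp jump between successive compounds places the last limiting step between them, while a gradual increase suggests a broadly weak pathway. Without late intermediates, a late block and a weak pathway can look alike. Dose and uptake can also create a gradient, so check Halloween transcripts in dissected ring glands.
- Examine glands from the best lines for size and filipin staining. Sterol accumulation suggests defective trafficking, depletion suggests defective uptake, and tiny or disorganized glands suggest a general problem.

If you still have the old vials, check them for pupal cases today. Confirm any survivors with a second hairpin, since a weak knockdown can also rescue well. If none reaches pupariation, rank them by L3 frequency relative to ecdysone and let the staining decide. Your existing results remain valid as a screen for cholesterol-responsive arrest.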